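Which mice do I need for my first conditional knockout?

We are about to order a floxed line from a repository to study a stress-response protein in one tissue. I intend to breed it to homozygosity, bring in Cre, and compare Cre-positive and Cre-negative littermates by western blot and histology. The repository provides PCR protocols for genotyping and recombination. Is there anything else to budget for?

Budget for a Cre-free heterozygote intercross first, unless that stock has already passed a comparison with wild types. Ask the supplier, and request DNA and tissue.

Apply a stress that induces your protein to homozygous and wild-type littermates, verify it with an independent marker, and blot your tissue. Correct for background and loading, then divide the homozygote signal by the wild-type signal. Sequence across the insertions as well, checking even noncoding exons for splice damage, and watch for knockout traits or fewer than 25% homozygotes at weaning.

Go ahead if the ratio is about one, the animals are normal and Cre later abolishes the protein. Reduced expression means keeping wild-type controls throughout. No expression, beside a clear wild-type band, means finding another allele or using targeted knockdown.

Most lines pass, but your PCRs could look perfect in one that fails. The Atf4 floxed allele MGI:4360510 is a reported case: its cassette wrecks the first splice donor, so the supposed controls already lack ATF4. With such a line, you would be comparing two knockouts.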